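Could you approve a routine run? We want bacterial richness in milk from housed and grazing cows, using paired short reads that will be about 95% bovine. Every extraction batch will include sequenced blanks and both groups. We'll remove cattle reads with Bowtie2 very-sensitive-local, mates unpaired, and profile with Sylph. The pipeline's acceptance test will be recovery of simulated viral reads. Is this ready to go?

Reagent contamination is the usual fear with milk, but your blanks and mixed batches already address it.

I'm less comfortable that you will validate a subtraction step on one kind of signal and then rely on it for another. A test of how many reads survive says little about how many weak detections survive. Those can hang on a few observations each, and the test material may not resemble them.

Your weak detections will be rare milk bacteria. Local alignment might discard their reads for brief resemblances to the cattle genome. It might also eliminate spurious species supported by leftover bovine reads. In either case the count would fall while your acceptance test passed, and a grazing effect carried by rare species could vanish.

In human nasal metagenomes, these settings can lower Sylph richness by about two-thirds, despite negligible viral losses in simulations and little movement in Bray-Curtis dissimilarity. The cause is unresolved and milk may behave differently, so add a direct check before calling the plan ready.

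Keep the input reads, and filter the real samples against the same cattle assembly twice, with default end-to-end alignment and with your settings. Retain only pairs with both mates surviving, run Sylph identically, and calculate 1 − (sensitive count / default count) per sample. For important species that disappear, align the discarded reads to both genomes. Full-length matches scattered across the bacterial genome would suggest real loss, and better cattle matches an artefact. Then report the comparison of housed and grazing cows under both filters.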